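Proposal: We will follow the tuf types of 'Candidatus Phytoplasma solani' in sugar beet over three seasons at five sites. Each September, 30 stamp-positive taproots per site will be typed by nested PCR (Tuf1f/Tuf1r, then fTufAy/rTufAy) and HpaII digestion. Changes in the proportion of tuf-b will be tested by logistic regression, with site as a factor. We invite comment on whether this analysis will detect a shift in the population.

Review: The regression takes its denominator and its categories from one laboratory procedure. When a procedure reads only some confirmed cases, a change in which ones it reads can look like a trend. When it gives two kinds one label, a real replacement of one by the other looks like stability. No model fitted afterwards can recover the distinction.

Here, each set of 30 could shrink to about 17, since the standard primers can fail in nearly half of infected beets. The cause is undetermined and the rate may vary by region, so the losses can't be assumed random. Moreover, HpaII scores tuf-d as tuf-b. Tuf-d could take over a site from tuf-b while your graph stayed flat.

Please write a rescue step into every season. All weak and negative samples should be amplified from the original extract with fusAF1/tufBR1, then semi-nested with fusAF2/tufBR1, which should bring typing close to complete. Products of both systems need separate digests with HpaII at 37°C and TaiI at 65°C, and references of matching amplicon length. Model tuf-d as its own category, state how many roots each system typed at each site and season, and retain double failures as partial genotypes.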